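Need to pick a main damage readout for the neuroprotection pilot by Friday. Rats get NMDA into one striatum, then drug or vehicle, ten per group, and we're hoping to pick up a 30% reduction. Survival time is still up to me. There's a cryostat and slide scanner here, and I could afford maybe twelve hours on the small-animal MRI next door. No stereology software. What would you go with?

I'd use lesion volume from serial NeuN-stained sections at seven days. By then most of the oedema has resolved, the borders are clear, and there is less shrinkage than at later times. You're also less likely to mistake delayed death for protection. You don't need stereology software for this.

1. Perfuse with 4% paraformaldehyde, postfix overnight and sink the brains in 30% sucrose.
2. Cut 40 µm coronal sections through the whole striatum. Stain every sixth from a random start, mixing groups in each batch, and store the rest.
3. Scan the slides and, blind to treatment, outline the neuron-depleted zone and both striata in QuPath or Fiji. Fix your border rule first, and aim for at least eight to ten sections through the lesion.
4. Multiply the summed lesion areas by 0.24 mm to get volume. As a check on swelling or shrinkage, also subtract surviving striatum on the injected side from the opposite striatum.

Variability is your main risk. Ten per group gives about 80% power for a 30% reduction only if the standard deviation is no more than roughly 23% of the vehicle mean. Check that against any earlier lesions, and if yours vary more, treat the pilot as an estimate of effect size. Choose an NMDA dose that damages about a third to half of the striatum, since an overwhelming lesion can hide protection. Randomise within surgery days and record temperature after dosing, because a drug that cools the rats can look protective.

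Cresyl violet is a cheaper fallback if NeuN isn't already working in your lab, but it also stains glia, so low-power tracing can underestimate neuronal loss. Confirm the borders at high magnification. I'd skip the MRI as the main readout, because twelve hours buys only about one scan per rat and early T2 signal largely reflects oedema, which can cover several times the final lesion volume. Neither bias holds everywhere, so check against NeuN in a few brains before relying on either method. MRI is worth using at 24 to 48 hours if you also want to know whether the drug reduces swelling.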